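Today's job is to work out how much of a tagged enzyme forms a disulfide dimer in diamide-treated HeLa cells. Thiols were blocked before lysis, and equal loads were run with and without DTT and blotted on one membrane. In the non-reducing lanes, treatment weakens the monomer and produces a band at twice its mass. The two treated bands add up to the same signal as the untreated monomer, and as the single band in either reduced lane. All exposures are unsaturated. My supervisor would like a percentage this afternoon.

Before dividing anything, I should ask whether the antibody sees all the protein. Oxidation can sometimes leave a protein at monomer size but undetectable until reduced, and then monomer loss overstates complex formation. I would suspect that if the upper band gained much less than the monomer lost. In that case I would run a diagonal gel, separating the species first and reducing them afterwards.

Here the signal balances. What left the monomer band is present in the dimer band, and reduction brings out nothing extra. There is no missing pool to explain, so ordinary densitometry will do.

I will subtract local background from each band and calculate dimer/(dimer + monomer) within the treated non-reducing lane. Each subunit carries one tag, so this already estimates the share of subunits in dimers, and I should not halve the dimer signal. I will do the same for the untreated lane as a baseline, multiply by 100, and send both values as approximate percentages, with the lane totals alongside.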